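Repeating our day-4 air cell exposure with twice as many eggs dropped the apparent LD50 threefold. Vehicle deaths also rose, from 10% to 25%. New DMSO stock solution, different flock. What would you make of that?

I wouldn't trust the lower LD50 yet. The extra vehicle deaths suggest the embryos were more stressed, although with small groups 10% versus 25% could be chance.

First refit both runs with a background mortality term and compare the LD50 ratio and its confidence interval. Uncorrected control deaths pull the estimate down, though they would explain threefold only with a very shallow curve. If a gap remains, I'd consider these in order:

- Twice the eggs may have meant longer upright after injection, longer out of the incubator or uneven heating inside. With the blunt end up, a day-4 embryo floats just beneath the DMSO, and even a few minutes there may raise deaths, controls included. Check deaths against injection order and shelf position. Take out about six eggs at a time with treatments interleaved, sealing each and laying it on its side before injecting the next, then incubate horizontally.
- The stock may be too concentrated, which could shift the LD50 but would not kill controls unless the DMSO also changed. Check the weighing and dilutions, then remake it with fresh DMSO.
- The new flock may be more sensitive or have smaller eggs. Compare egg weights, storage time and embryo stage, and dose per gram.

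The quickest test is old and new stocks side by side near the LD50 in one flock, with matching vehicle controls and untouched eggs, about 15 each. A difference between stocks implicates the preparation, untouched deaths implicate eggs or incubation, and recovery when eggs are laid down and returned promptly points to handling. If it stays unresolved, run a third full curve and report the runs separately.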